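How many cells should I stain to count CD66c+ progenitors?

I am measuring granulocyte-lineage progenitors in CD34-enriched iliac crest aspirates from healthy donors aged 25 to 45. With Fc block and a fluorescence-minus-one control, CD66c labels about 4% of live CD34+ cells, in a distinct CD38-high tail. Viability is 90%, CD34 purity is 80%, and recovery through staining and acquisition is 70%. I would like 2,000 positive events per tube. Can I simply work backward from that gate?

Your cells come from adult marrow, where a small CD66c-positive tail among CD38-high progenitors is the expected pattern. Yes, work backward from it.

That assumption causes trouble in human fetal liver at 16 to 22 post-conception weeks. There, CD66c and CD33 extend across much of the CD34+ population, so the negative gate may be the scarce one, and neither marker should be used for exclusion before being checked against stem cell markers. Your material is postnatal, and you have already measured the frequency with a suitable control.

Divide the desired events by the product of gate frequency, viability, purity and recovery:

Starting cells = 2,000 / (0.04 × 0.90 × 0.80 × 0.70).

This comes to about 100,000 cells per tube. Staining 150,000 gives you some room for donor variation, and you will need additional cells for controls. With 2,000 positive events, the relative counting error is about 2%. Keep your current gates and report the tail as phenotypic granulocyte-lineage progenitors, expressed as a percentage of live CD34+ cells.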